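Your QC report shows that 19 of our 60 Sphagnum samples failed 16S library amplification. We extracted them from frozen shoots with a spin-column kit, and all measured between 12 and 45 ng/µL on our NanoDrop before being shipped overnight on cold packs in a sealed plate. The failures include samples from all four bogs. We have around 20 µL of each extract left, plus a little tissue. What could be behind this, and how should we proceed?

The likeliest cause is PCR inhibition. Sphagnum is rich in phenolics and acidic polysaccharides, which can carry through spin columns along with humic material from peat. The next possibility is too little bacterial template, because NanoDrop readings include moss DNA and UV-absorbing contaminants. Overnight shipping on cold packs is unlikely to have harmed the DNA, although failures clustered along plate edges or in one row would suggest a lifted seal or a pipetting problem at our end.

The quickest test is a dilution series on about six failed extracts and two successful ones, run neat, at 1:10 and at 1:100. Alongside it, spike a known bacterial DNA into a reaction containing each neat extract, and measure concentration by Qubit. This takes about 5 µL per sample. Please also compare your existing A260/230 ratios between passes and failures, as lower values in the failures, particularly below about 1.5, would support carryover.

If dilution restores the band or the spiked reaction fails, it is inhibition. Repeat all 19 at the mildest dilution that works, with BSA at 0.4 µg/µL in the reaction. For any that resist, use a magnetic bead cleanup or an inhibitor removal column such as Zymo OneStep, topping up to the column's minimum volume and keeping a few microlitres back.

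If the spike amplifies but the sample doesn't, and Qubit reads low, template is the problem. Try more input or three to five extra cycles, with blanks treated identically. If the neat extracts simply work this time, the original PCR was at fault and a straight repeat will do.

Save the tissue for samples that still fail, and extract it with a kit that includes inhibitor removal, such as PowerSoil Pro, using only about 50 to 100 mg. Whichever rescue works, put three or four successful samples through it too, so you can check that it doesn't shift the profiles before comparing bogs.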